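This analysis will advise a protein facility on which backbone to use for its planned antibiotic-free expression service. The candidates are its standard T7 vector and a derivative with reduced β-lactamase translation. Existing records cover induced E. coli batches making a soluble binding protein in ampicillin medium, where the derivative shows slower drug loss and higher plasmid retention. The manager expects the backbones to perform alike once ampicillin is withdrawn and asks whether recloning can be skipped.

The recommendation will rest on a direct comparison without ampicillin. Existing records cannot separate prolonged selection from the lower cost of making the marker, and a benefit from the latter would carry over to the new service.

Design. Replicate cultures will cover all eight combinations of backbone, antibiotic and inducer. We will sample at induction, every two hours until harvest, and overnight.

Measurement. Retention will equal selective colony counts divided by nonselective counts. Plates must kill the host while fully recovering either carrier. Drug assays will establish when inhibition actually ends.

Primary contrast. We will estimate derivative minus standard retention at harvest in each medium, with uncertainty. Similar gains will be classed as independent of selection, with burden the probable, unconfirmed cause. A reduced gain without ampicillin will indicate a contribution from selection.

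Decision. A useful drug-free gain will favor the derivative, while its absence will favor skipping recloning. Before any wholesale transfer, we will measure yield and check other targets. Loss may only be delayed, yield may not rise, and aggregating proteins may show no benefit.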